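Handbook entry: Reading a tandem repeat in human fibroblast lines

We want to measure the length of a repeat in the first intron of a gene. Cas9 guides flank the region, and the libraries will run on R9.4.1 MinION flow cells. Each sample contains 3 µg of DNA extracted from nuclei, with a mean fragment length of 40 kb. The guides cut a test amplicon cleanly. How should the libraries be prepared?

Use the standard preparation, which suppresses background by dephosphorylation alone.

That treatment falls short when the input has very many ends, as amplified cDNA does. Phosphatase leaves 3′ hydroxyls, which apparently join one strand of the adapter and yield products that occupy pores without delivering reads. Such samples need blocking with terminal transferase and ddGTP before cutting.

Here the input is 40 kb genomic DNA. Picomoles of ends ≈ 3 × micrograms ÷ mean length in kilobases, so each sample has about 0.2 pmol. The same mass of 1.5 kb cDNA would have 6 pmol. With so few ends, the extra incubation and cleanup are unnecessary.

1. Treat the DNA with heat-labile phosphatase at 37 °C for 30 minutes. Removing existing 5′ phosphates favors complete adapter ligation at the new cuts.
2. Heat at 80 °C for five minutes so that the phosphatase cannot act on those cuts.
3. Add 10 pmol of Cas9-guide complex and incubate at 37 °C for 15 minutes. Use guides whose PAM sides face the repeat, because Cas9 stays bound and shields the other side.
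4. Add dA tails and ligate adapters according to the kit instructions. The tails pair with the adapter overhangs.
5. Clean with beads and the kit's wash for long fragments to remove free adapter. Mix gently to keep molecules spanning the repeat intact.
6. Load the library and watch pore states for 30 minutes. Many empty pores are normal with a single locus, since little of the DNA carries adapters.
7. Confirm that reads begin at the cut sites, and measure the repeat only in reads containing both flanks, since partial reads understate its length.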